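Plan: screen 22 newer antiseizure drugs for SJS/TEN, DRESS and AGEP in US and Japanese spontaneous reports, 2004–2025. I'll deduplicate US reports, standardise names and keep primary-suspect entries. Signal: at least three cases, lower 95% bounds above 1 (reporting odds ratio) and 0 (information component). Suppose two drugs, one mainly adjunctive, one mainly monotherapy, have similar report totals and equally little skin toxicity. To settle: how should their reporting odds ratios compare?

I start from what the ratio measures: the odds that a drug's reports describe a severe skin reaction, relative to other drugs' reports. Equal toxicity and similar totals give equal ratios only if both drugs collect similar numbers of cases they didn't cause. An adjunctive drug is more often taken alongside lamotrigine, carbamazepine or phenytoin, which cause these reactions, or valproate, which raises lamotrigine exposure.

Does keeping primary suspects remove those cases? It helps, because reporters often blame the familiar culprit. But they may also blame the latest addition, and a manufacturer's report generally lists its own product as primary suspect. The Japanese database allows several suspected drugs without an equivalent primary designation, so the filter is weaker there. Deduplication doesn't correct attribution.

How much misattribution would matter? These reactions make up roughly a few per thousand US reports. As an illustration, with a background of 0.3% and 3,000 reports per drug, each might have nine cases and a ratio near 1. Just twelve borrowed cases would take the adjunctive drug to about 2.3, with a lower bound near 1.5. That seems quite plausible over years of co-prescription with such strong culprits. The information component uses the same counts, so it would probably pass too.

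I therefore expect the adjunctive drug to have the higher reporting odds ratio, possibly a false signal, while the monotherapy drug stays near or below 1. The size of the gap depends on its actual partners and whether they were recently started. I would repeat the analysis excluding reports that list lamotrigine, carbamazepine, phenytoin, phenobarbital or other established culprits in any role, examine valproate separately, and check start dates against onset. If the gap collapses, co-medication is the likely explanation.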